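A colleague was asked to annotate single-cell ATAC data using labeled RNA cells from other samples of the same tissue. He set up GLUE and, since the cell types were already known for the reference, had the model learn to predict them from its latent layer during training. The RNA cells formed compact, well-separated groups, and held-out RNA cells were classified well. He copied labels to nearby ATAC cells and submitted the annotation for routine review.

Both checks concern RNA, so neither shows that the ATAC labels are right. Compact RNA groups are what the extra loss rewards. Such a classifier usually leaves transfer no better, and GLUE is particularly liable to get worse, including on types the assays share. Supervision can also make a model less able to signal doubt about types found only in ATAC.

Please rerun GLUE without the classifier and assign labels by a vote of the 30 closest RNA cells. Use that annotation unless the modified model proves better.

To make that case, obtain ATAC annotations that depend on neither model. Write the objective as the original loss plus λ times the RNA cross-entropy, and run zero and positive weights over the same seeds with the same vote. Pick the weight on one set of donors, then report mean per-type recall for shared types on another. The advantage must be larger than run-to-run noise. I expect zero to win, though that is a general tendency and this tissue could be an exception.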